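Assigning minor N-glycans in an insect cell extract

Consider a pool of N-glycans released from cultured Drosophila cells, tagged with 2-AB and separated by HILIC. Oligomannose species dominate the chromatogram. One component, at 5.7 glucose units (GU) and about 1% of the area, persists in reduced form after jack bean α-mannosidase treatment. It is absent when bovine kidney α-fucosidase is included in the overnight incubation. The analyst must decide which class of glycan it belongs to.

Most analysts would first match the loss to the added enzyme and record a fucosylated glycan. However, fucosidase purified from kidney can contain up to about 0.2% β-N-acetylglucosaminidase. In a long incubation this appears sufficient to strip a protective GlcNAc from a scarce glycan, which mannosidase then degrades. With or without fucose, the final product elutes near 2.6 GU.

Two checks must therefore precede assignment. First, treat a separate portion with glucosaminidase and compare it with undigested material. Movement from 5.7 to about 5.2 GU, together with the mannosidase resistance, indicates terminal GlcNAc. Second, determine the composition by mass spectrometry, allowing 203.08 Da per GlcNAc and 146.06 Da per fucose. A glycan may carry both, and fucose confirmed by mass stands.

The contaminant's role is inferred, and preparations vary. Read the certificate, then incubate the lot with a non-fucosylated, GlcNAc-terminated standard under the sample's conditions. If GlcNAc is lost, change to recombinant fucosidase or to a shorter incubation that still cleaves a fucosylated standard. Omit unresolved components from fucosylation totals.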